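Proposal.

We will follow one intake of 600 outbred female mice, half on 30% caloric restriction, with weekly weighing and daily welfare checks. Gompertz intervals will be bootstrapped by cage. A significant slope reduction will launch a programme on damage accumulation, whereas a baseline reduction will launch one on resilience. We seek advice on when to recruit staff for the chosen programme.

Review.

This decision rests on repeats that all share one starting point, and such repeats conceal any dependence on it. Vesicle fusion assays, for instance, can replicate well yet give a different answer when the fluorescent probes swap sides, possibly because dye moves without fusion.

Your cages all share one intake, so the bootstrap will overstate how secure either label is. You could staff the wrong programme.

Restriction can give the same hazard ratio in two cohorts while its split between slope and baseline differs sharply, and high significance is no protection. Please add an independent cohort, fit it separately, and recruit only once the parameter changes recur in direction and size. Until then, report the hazard ratio and survival curves.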